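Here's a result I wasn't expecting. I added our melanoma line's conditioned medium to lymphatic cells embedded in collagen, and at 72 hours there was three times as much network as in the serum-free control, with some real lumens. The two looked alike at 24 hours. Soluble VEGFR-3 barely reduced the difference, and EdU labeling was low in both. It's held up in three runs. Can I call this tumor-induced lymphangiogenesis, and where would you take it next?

Not quite yet. I'd call it "melanoma-conditioned medium promotes lymphatic network formation in vitro." With similar cultures at 24 hours and little proliferation, my best bet is that the medium keeps cells and tubes alive while the serum-free control regresses. In serum-free gels, dermal lymphatic cells tend to make cords that seem to fall apart, even with factors that support blood endothelial tubes. Extra elongation and joining of existing cells is the next possibility.

I'd take it in this order:

- Follow the same fields at 24, 48 and 72 hours, measuring absolute network length. In parallel gels, count nuclei and stain for dead cells or cleaved caspase-3. A declining control with a steady treated network indicates maintenance, while increasing length with similar live cell numbers supports morphogenesis.
- Match the media. Condition serum-free medium for about 24 hours after thorough washing, since carried-over serum could explain this. Spin, filter and mix it 1:1 with fresh medium. Compare it with medium incubated without cells and medium from melanocytes or another nontumor line.
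- Add a survival control, such as 1 to 2% serum. If that reproduces the result, general support may be enough to explain it.
- For a defined positive control, oppose regression from the first feed with 10 µM each of forskolin, SB239063 and tubacin plus 100 µM IBMX. Use serum-free medium with insulin, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. This can give open, branched tubes in 48 to 72 hours without VEGF-C. It may not suit every cell source, so include factors-only wells.
- Confirm that your soluble VEGFR-3 blocks the response to about 100 ng/mL VEGF-C in these gels. Only then can you argue that VEGF-C and VEGF-D are largely dispensable.

If the effect survives those controls, test for outgrowth using lymphatic spheroids or invasion from a monolayer into collagen. New sprouts with lumens and PROX1-positive nuclei would justify "lymphangiogenesis in vitro," even with low EdU. The unqualified claim needs evidence from tumors in vivo.

To find the factor, start with heat treatment and a 10 kDa filter, testing both fractions to distinguish a protein from a small metabolite. Then block VEGF-A, FGFR and MET separately, checking viability alongside. If none matters, a cytokine array is a reasonable next screen. Make one large batch of conditioned medium and freeze single-use aliquots so these comparisons share the same material.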